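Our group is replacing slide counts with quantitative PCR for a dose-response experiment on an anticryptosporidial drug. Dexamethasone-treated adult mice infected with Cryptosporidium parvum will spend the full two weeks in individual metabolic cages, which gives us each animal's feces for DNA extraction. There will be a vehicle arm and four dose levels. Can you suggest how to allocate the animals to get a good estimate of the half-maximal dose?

Individual cages give tidy samples, but isolation can lower oocyst output severalfold to tens of times. PCR cannot recover parasites that were never shed, so several doses could fall below quantification and flatten your curve.

Keep marked mice in fours in standard cages, and randomize several cages to each dose. Collect each animal's pellets during ten minutes in a clean beaker, and fit log-transformed copies per gram, adding 1 first, with a random cage effect. Housing's influence on drug response is untested, so first confirm that grouped vehicle controls sit well above your quantification limit.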